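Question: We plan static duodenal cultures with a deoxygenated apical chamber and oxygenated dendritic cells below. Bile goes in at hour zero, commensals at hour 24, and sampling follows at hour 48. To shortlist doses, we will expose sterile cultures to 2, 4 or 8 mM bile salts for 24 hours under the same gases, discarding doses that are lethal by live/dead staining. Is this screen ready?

Model answer: Dead monolayers can look intact, but the viability stain takes care of that. More interesting is that the screen omits part of the eventual environment, which can exaggerate susceptibility. For unknown reasons, the drug targocil halts staphylococci in broth yet can fail to curb their wall polymer in serum. Similarly, bile and commensals supplied together can spare hypoxic epithelium that either alone would wreck, so simultaneous exposures need doses chosen in the complete system.

For that protection to change a verdict, however, the bacteria must arrive while the cells are alive. Here they come after a full day of bile. They may well help on day two, but cannot revive cells killed on day one, which the screen reproduces exactly. Run the three sterile doses as planned, stain at 24 hours, and discard those that kill.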